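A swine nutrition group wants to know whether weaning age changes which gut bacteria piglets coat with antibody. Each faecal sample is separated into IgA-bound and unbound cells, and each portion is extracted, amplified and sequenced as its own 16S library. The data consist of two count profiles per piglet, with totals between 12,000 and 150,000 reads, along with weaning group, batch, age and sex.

Model each piglet's coating scores with the ratio of its two raw library sizes as a covariate. The reason follows from how the scores arise.

With pos and neg as relative abundances plus a pseudocount, index = −(log pos − log neg) / (log pos + log neg). A taxon equally common in both portions should score zero.

Suppose it is rare, and denoising discards it from the shallower, unbound library. Rarefying both libraries to 10,000 reads cannot bring it back. One read against none, with a pseudocount of 0.0000001, gives about −(−4 + 7) / (−4 − 7) = 0.27. Swap the depths and the sign flips.

The covariate should therefore be signed, zero for balanced pairs, and measured before rarefying. One such quantity is rel_depth = log2(bound reads / unbound reads), giving:

index ~ weaning + rel_depth + batch + age + sex

This mechanism is plausible but unproven, so test rel_depth by PERMANOVA on Euclidean distances between index profiles, and compare weaning effects with and without it. Regression can separate the two only if the weaning groups overlap in rel_depth.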